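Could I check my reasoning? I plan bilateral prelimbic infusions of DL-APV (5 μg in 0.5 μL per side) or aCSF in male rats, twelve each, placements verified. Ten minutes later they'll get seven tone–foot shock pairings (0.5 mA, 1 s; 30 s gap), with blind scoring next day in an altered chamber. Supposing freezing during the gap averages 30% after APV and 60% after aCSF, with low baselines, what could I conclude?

The drug is on board when the shocks arrive, so my first thought is whether the APV rats simply feel them less. Medial prefrontal cortex does modulate pain, but detecting and reacting to a brief foot shock depend mainly on spinal, brainstem and thalamic circuits, and the amygdala receives that information without a prelimbic relay. Your 0.5 mA is comfortably above flinch threshold, and half a microlitre per side should act mostly around the cannulae. Halving freezing by that route would take substantial analgesia, which is unlikely from this infusion.

The 30 s gap is a much more natural point of failure, since prelimbic activity helps link a tone to a delayed shock. By the next day the APV will have cleared, and low baselines in the altered chamber indicate that you're measuring tone-evoked fear.

So, provided the difference holds statistically, you could conclude that prelimbic NMDA receptor activity around the time of training contributes to forming trace fear memory. Blocking it leaves a substantially weaker memory a day later.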